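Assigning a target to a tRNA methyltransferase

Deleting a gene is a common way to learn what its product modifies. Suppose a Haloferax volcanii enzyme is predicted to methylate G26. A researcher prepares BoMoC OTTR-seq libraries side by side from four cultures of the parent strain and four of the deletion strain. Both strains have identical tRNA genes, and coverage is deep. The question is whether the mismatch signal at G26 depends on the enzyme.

Compare each G26 directly with the same position of the same tRNA in the other strain. Using mature reads, divide mismatches by coverage in every library, then subtract the deletion mean from the parent mean. Test the difference with cultures as the replicates, for example by beta-binomial regression, and apply Benjamini–Hochberg correction across tRNAs. Report each difference with its confidence interval.

Guanosine does need special care when modifications are called from their absolute rates in one strain. Unmodified G and C often exceed 5% in such libraries, which is why that task uses a 10% cutoff for them. Here, however, each site has its own control. The sequence and library preparation are shared, so the site's intrinsic background appears on both sides of the subtraction. The ordinary comparison is appropriate, and an added 10% filter could discard a real but modest change.

A reproducible fall in the deletion strain supports dependence on the enzyme, even if some mismatches remain. Restoring the gene should restore the signal. Describe the site as modified G, since rates at position 26 do not establish the number of methyl groups.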